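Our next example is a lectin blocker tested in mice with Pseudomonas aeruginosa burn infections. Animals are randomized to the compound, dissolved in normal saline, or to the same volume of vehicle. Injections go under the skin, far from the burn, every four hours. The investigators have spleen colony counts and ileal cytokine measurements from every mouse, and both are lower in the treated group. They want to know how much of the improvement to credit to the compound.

You should always ask what else was in the syringe. When an insoluble compound is carried in DMSO and PEG400, the carrier can itself slow Pseudomonas and quiet inflammation, even from a distant site. The controls then become less sick, and the drug has less room to show a benefit. In that situation you would look for an inactive vehicle before trusting the size of the effect.

Here, though, the compound was dissolved in saline. Neither solvent is present, and whatever help comes from the extra fluid is shared by both groups. The vehicle group already is the saline control, so there is no reason to reformulate or add another arm.

We therefore analyze this in the ordinary way. Take the base-ten logarithm of each spleen count, subtract the control mean from the treated mean, and report the difference with its confidence interval. Ten raised to that difference gives the ratio of geometric means. Compare the cytokines between the same two groups. Those differences are fair estimates of the compound's effect under this regimen.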